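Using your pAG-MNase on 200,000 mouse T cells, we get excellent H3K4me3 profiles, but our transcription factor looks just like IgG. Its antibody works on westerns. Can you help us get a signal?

My best bet is the antibody, since recognizing denatured protein on a western doesn't mean it binds the factor on chromatin. Your H3K4me3 result shows that the enzyme and workflow are sound. Try two or three antibodies validated for ChIP or immunofluorescence, at 1:50 and 1:100 overnight at 4°C. For mouse IgG1 or rat primaries, add a rabbit secondary to improve pAG binding.

Next, the factor may fall off during handling. Compare native cells with cells fixed in 0.1% formaldehyde for one to two minutes, quenching with glycine and reversing crosslinks before purification. If it is inducible, like NFAT or a STAT, stimulate just before harvest.

You could also be losing a small yield of short fragments. Use 500,000 cells, digest for 30 minutes on ice, purify by phenol-chloroform extraction, and use library cleanups that retain short inserts. Before repeating anything, check your existing fragments under 120 bp for enrichment over known sites.

The quickest way to separate these causes is to immunostain cells under your CUT&RUN conditions. Nuclear staining only after fixation suggests the factor washes out, none in either condition points to the antibody or expression, and good native staining points toward recovery. If no antibody works, use an epitope tag or conventional crosslinked ChIP with several million cells.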